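At 11°C, under ten-hour days, few young female fruit flies have any yolk by week three. By week nine, about half can have it, with no rewarming. Their arrest probably loosens with time, so a late dissection understates how hard the cold can bite.

I've also been reading about laboratory stress interviews. A first one sets many habitual worriers ruminating, whereas a repeat weeks later hardly does, though their hearts still speed up. Lost novelty is a possible reason. In both cases, seasoned subjects tell me little about how strongly a challenge can act earlier on.

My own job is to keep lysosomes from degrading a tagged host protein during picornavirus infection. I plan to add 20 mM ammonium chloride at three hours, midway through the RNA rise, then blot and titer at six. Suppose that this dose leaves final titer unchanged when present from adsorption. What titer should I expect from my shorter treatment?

I'd be predicting a sudden exposure from a prolonged one, and that tends to underestimate the response. The continuously treated cells correspond to the week-nine flies or the returning interviewees, while mine will be newcomers just as growth is fastest. I could mistake the effects of a stalled infection for protection of my protein.

I should be prepared for a much lower titer. Normal yield under continuous treatment doesn't mean the virus can spare acidification, and a first dose at mid-rise can sharply cut titer, RNA and capsids. Neither compensation nor damage from the abrupt shift is established, and my cells may differ. I'll compare additions after adsorption and at two, three, four and five hours, with matched medium changes and one harvest, measuring titer and RNA before trusting any blot.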